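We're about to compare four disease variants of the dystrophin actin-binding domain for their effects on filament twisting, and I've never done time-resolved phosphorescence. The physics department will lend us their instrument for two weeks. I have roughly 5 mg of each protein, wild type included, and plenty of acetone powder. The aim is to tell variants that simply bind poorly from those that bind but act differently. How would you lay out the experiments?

I'd measure binding first, then compare anisotropy at equal occupancy. Plotted against bound protein per actin, a variant that simply binds poorly follows the wild-type curve, while one that acts differently departs from it.

Before the loan, label fresh actin at Cys374 with erythrosin iodoacetamide and stabilize it with phalloidin. Measure Kd and Bmax for all five proteins by cosedimentation using that actin, matching your phosphorescence buffer, temperature and actin concentration. These apparent constants may not transfer between actin concentrations, even with depletion correction, and overestimated occupancy could make a poor binder seem to act differently. Include no-actin controls because these variants often aggregate.

Allow about 200 µL per spin for a measurable pellet. Expect Kd values in the tens of micromolar, which makes protein limiting: 200 µL at 50 µM uses about 0.3 mg. Get a microcuvette, and allow 1.5 mg of each protein for binding and the rest for spectroscopy.

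Spend the first three days on bare actin, a gelsolin-severed control and wild type. Start with 1 to 2 µM actin at 25 °C, excitation near 532 nm and a window of about 500 µs, collecting both polarizations and their correction factor. Oxygen quenches the signal, so use glucose, glucose oxidase and catalase in a sealed cuvette, and keep samples dark.

Then measure three or four occupancies per variant across three actin preps, with bare actin and wild type daily, leaving two days spare. Pellet each sample afterwards to check occupancy. Compare final anisotropy and correlation times before fitting a twisting model, and check for bundling with a low-speed spin, since it mimics stiffening. If a variant won't saturate, match wild type to its lower occupancy.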